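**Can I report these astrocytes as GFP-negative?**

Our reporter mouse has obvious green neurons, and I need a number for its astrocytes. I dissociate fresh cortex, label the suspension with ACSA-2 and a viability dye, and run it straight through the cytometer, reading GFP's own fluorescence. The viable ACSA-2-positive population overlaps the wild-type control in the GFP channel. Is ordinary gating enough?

**Best answer:** Yes. Misleadingly weak astrocytes are a concern when you use anti-GFP on aldehyde-fixed brain, where epitopes may be masked and a heated versus unheated comparison is warranted. You are measuring native fluorescence in living cells, so that problem cannot arise.

Apply your usual compensation, gate on viable ACSA-2-positive singlets, and place the GFP boundary using wild-type cells prepared the same way. Divide the events above it by all events in that gate, separately for each mouse. If this matches background, report no detectable GFP in the recovered astrocytes.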